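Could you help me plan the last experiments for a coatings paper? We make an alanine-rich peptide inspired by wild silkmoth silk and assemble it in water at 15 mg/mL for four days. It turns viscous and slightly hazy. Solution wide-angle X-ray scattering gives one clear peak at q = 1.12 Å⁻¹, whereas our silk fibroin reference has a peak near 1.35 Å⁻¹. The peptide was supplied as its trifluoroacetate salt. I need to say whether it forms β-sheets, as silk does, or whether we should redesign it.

Record an amide I infrared spectrum before you redesign anything. Your peptide could be rich in β-sheets and still give that X-ray pattern, because the 4.7–4.8 Å reflection depends on how the whole lattice is organized and is sometimes missing.

Remove the trifluoroacetate, which absorbs in the amide I region, for example by repeated freeze-drying from dilute hydrochloric acid. Assemble the peptide in D₂O at 15 mg/mL and the same acidity, and wait four days, since the structure may evolve. You will have changed the counterion, so repeat the scattering on this preparation. Look for a strong, narrow band near 1620 cm⁻¹. An accompanying component near 1650 cm⁻¹ can simply mean that some of the peptide is disordered.

Next, put the scattering in terms of distance with d = 2π/q. Your peak corresponds to 5.6 Å. People often dismiss sheet stacking at anything under 8–12 Å, but small side chains such as alanine's let sheets approach closely. Your one peak may therefore come from the very sheets you are looking for.

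Then check for fibrils by cryo-electron microscopy and small-angle scattering. Fit an elliptical cylinder and calculate the area πab from the semiaxes a and b. If you have a related peptide with the usual strand reflection, compare the two. A larger area, bundling or phase separation would be supporting evidence of different packing.

If you find the infrared band and fibrils, report β-sheet fibrils with a spacing tentatively assigned to stacking. This behavior is known from only a few peptide families, and you would need diffraction from an aligned specimen to test the assignment. If the band is missing, explore other conformations, because the peak alone proves no β-structure. Until then, write that the packing differs from the reference, may involve stacked sheets, and leaves β-structure possible.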